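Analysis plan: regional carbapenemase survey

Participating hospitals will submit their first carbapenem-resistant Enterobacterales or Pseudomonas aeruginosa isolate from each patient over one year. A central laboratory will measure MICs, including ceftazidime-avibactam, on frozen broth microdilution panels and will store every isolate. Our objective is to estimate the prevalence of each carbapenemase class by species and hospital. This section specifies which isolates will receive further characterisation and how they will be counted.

The usual economy would be to seek metallo-β-lactamase (MBL) genes only in ceftazidime-avibactam-resistant isolates. That risks undercounting class B, because some active producers test susceptible at standard zinc concentrations, even by microdilution. The missed fraction varies between collections, so no borrowed correction factor will serve.

We will therefore test every isolate by carbapenemase PCR, including NDM, VIM and IMP. For each species and hospital, prevalence will be carriers divided by isolates tested. The missed fraction will be susceptible MBL carriers divided by all MBL carriers. Hospitals will be notified that those susceptible results are unreliable.

Susceptible carriers will first undergo EDTA-modified carbapenem inactivation. Carbapenemase activity with a zone increase of at least 5 mm in EDTA will count as an active MBL, although serine carbapenemases can mask this. The remainder will be sequenced for disrupted genes.

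Active producers will be retested in replicate, without added zinc sulfate and with several additions spanning 0.07–0.17 mM, alongside control strains and growth controls. Persistent susceptibility will not exclude an MBL. Evidence for supplementation is thin, so these MICs will stay out of clinical reports.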